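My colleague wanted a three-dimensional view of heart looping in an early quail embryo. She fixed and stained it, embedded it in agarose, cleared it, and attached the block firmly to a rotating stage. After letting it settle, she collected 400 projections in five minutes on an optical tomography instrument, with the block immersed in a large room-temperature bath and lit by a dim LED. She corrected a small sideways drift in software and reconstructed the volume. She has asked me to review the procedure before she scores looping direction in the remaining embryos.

The procedure is appropriate, and she can continue with it. A tiny embryo on a tomography stage does bring to mind a difficulty in submicron laboratory micro-CT. There, moist tissue may spend hours beside a warm X-ray source, and radiant heat can distort single-cell layers while the projections are being collected. Software cannot align away that distortion, which is why the sample tube is wrapped in layers of reflective Mylar.

Her projections were made with a dim LED, over a few minutes, in a bath that holds the embryo at room temperature. There is no hot source beside the specimen to shield against. Reflective film would also block the light that forms her image. A small displacement of the whole block is just the kind of movement that drift correction handles well.

She should keep securing each block, allowing it to settle, and checking the rotation axis before reconstruction. After alignment, she should inspect a few slices for doubled outlines and confirm that the volume has not been mirrored. She can then trace the heart tube and score its direction.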